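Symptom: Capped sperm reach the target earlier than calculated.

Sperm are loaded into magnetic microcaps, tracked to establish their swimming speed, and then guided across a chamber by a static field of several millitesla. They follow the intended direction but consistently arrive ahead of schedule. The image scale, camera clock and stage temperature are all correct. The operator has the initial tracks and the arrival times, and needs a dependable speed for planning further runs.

Likely cause: The planning speed was measured with the field off. That treats the flagellum as a fixed motor, although its beat responds to how the head is held. A static 5–10 mT field can raise speed about 1.6 to 1.7 times with little change in beat frequency. Restraint of yaw, the head's side-to-side rotation, probably alters the waveform, but this is an inference.

Remedy: Base the plan on speed in the working field.

1. Until you have that measurement, multiply field-free speed by 1.6. Expect little extra from raising 5 mT to 10 mT.
2. Record every cap design with and without the field, taking three seconds at about 500 frames per second.
3. Smooth the positions over about 0.1 seconds and calculate average path speed, v.
4. Obtain beat frequency, f, from flagellar curvature. If the tail is hard to see, subtract a moving average from the cap's angle and locate the spectral peak. This also gives yaw amplitude, which may fall only slightly.
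5. Examine f and v/f separately. Capping roughly halves distance per beat, and the field restores much of it. Cavity shape mainly affects frequency, with a locked head beating faster than one free to roll.
6. Follow one swimmer while switching the field on and off. Its speed should rise and fall reversibly.
7. Watch empty caps in the field. Drift that appears with the field suggests magnetic pulling, which must be excluded.
8. Calculate final travel times from progress toward the target, since guided paths may be helical.

A simulation with a prescribed beat cannot replace these checks, because it predicts only a few percent of extra speed.

Limits: The factor rests on sparse evidence for bull sperm in warm, watery medium. Remeasure for other species, caps or field strengths, viscous fluids and narrow channels. Do not apply it to uncapped sperm or swimmers propelled by rotating fields.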